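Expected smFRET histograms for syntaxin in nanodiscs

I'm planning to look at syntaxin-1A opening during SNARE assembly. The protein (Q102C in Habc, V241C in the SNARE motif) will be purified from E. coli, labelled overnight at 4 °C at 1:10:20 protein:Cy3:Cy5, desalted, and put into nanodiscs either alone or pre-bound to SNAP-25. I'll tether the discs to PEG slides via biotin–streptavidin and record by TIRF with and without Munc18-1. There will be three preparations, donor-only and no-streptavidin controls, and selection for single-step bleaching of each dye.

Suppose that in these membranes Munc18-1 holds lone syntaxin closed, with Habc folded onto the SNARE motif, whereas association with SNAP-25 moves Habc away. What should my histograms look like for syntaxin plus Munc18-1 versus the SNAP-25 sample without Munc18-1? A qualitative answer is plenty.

Closed syntaxin brings the dyes together and should give high FRET, while moving Habc away should give low FRET.

That contrast could be lost if the labelled cysteines prevented folding or SNAP-25 binding, particularly V241C within the SNARE motif. However, residue 241 lies outside the bundle's core layers, which include 240 and 244, and Q102C replaces a polar residue unlikely to be buried. Neither change is likely to undo such extensive helical packing.

The expected contrast therefore holds. Syntaxin plus Munc18-1 should show a dominant high-FRET peak, and the SNAP-25 sample should shift clearly to lower FRET, probably with a broader distribution because the released Habc domain is mobile.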